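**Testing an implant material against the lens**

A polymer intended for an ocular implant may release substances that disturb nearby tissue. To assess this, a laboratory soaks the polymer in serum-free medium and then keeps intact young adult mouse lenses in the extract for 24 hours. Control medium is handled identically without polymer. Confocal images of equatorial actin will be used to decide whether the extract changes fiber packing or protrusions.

The appearance of a fiber's basal tip depends on both its position and its FGF supply. The youngest tips are normally smooth hexagons, while slightly older ones extend lamellipodia posteriorly. FGF2 restrains protrusions, so deprivation makes controls look damaged, whereas 5–25 ng/mL yields tightly packed tips that could make a disruptive extract seem harmless. Explant differentiation recipes, at around 100 ng/mL, are thus unsuitable models.

Prepare extract and control in supplemented M199 containing 0.1% BSA. After removing the polymer, bring both to 1 ng/mL FGF2 by adding 10 µL of a 1 µg/mL stock per 10 mL. Incubate the lenses at 37°C in 5% CO₂, fix them and label with phalloidin and Hoechst.

Next, register control images against uncultured lenses at the fulcrum. Stress fibers and spikes among the hexagons point to a shortage of active FGF2. Compression and loss of posterior lamellipodia point to a surplus. Resolve any mismatch by testing 0, 0.5, 1 and 5 ng/mL before judging the polymer. This check matters because the dose has only limited qualitative support and is not established for longer exposures.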